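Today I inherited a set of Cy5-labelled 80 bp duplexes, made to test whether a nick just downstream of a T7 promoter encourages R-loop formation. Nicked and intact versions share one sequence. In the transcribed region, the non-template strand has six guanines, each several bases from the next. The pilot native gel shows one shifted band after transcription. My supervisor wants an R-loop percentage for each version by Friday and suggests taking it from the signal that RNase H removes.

What does that calculation assume? It needs digestion to remove essentially all the R-loops. This can fail when the displaced strand folds into a stable G-quadruplex, particularly with short loops and a brief, cool digest. Some real R-loops then survive and get subtracted as background. For such a template I would count the undigested bands, after identifying them with nucleotide analogues and a quadruplex-only marker.

My displaced strand has just six isolated guanines. It cannot fold into a quadruplex, and it has no guanine runs to contribute to one shared with the transcript. RNase H sensitivity is a reasonable criterion, so I will do as suggested.

1. I will transcribe both versions for the same length of time, keeping some untranscribed DNA from each because a nick may alter mobility.
2. I will stop transcription with about 1 µM competitor promoter DNA and take two 20 µL portions.
3. One portion gets 2.5 U RNase H and the other gets buffer. Both sit for 5 minutes at 25 °C.
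4. I will quench with about 10 mM EDTA and 0.08% SDS, without heating. The SDS releases polymerase that could otherwise shift DNA up the lane.
5. The samples go on a 10% native polyacrylamide gel at 4 °C for roughly an hour.
6. I will excite Cy5 directly and divide the shifted signal by the total DNA signal in each lane.

The calculation is R-loop % = 100 × (shifted fraction without enzyme − shifted fraction with enzyme).

Labs report mixed results even on quadruplex resistance, and enzymes differ, so a short time course at 25 °C and 37 °C will check that my digest reaches completion. Then I can hand over the two percentages, along with the transcription time.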